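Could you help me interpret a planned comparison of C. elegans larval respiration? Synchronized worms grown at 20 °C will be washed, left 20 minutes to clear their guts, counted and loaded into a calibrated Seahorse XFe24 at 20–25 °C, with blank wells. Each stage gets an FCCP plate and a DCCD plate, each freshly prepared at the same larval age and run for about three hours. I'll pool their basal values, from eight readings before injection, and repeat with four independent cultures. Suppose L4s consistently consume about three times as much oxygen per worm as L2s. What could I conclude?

You could conclude that basal oxygen consumption per worm is about three times higher at L4 than at L2 under these conditions.

Pooling the plates is reasonable because the basal readings precede either drug, so both plates measure the same state in worms of the same age. Plates can differ somewhat at baseline, but calibration and blanks limit that, and each stage contributes both plate types. Ordinary plate variation would add scatter without creating a consistent threefold difference across four cultures. Use those cultures as your four replicates.

L4s are much larger, so the result describes whole-animal demand. To compare respiration per unit of tissue, normalise to protein or body volume.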